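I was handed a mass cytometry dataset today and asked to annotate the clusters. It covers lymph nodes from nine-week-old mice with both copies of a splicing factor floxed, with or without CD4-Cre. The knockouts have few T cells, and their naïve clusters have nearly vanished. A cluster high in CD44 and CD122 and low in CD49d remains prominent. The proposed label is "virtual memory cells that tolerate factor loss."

That label assumes a genotype, and none of my channels measures one. My first suspicion should be that a few cells missed deletion and multiplied into the space the mutants left. They could display exactly these markers, so reclustering will not help. Nine weeks is not too young for this to happen.

Since the instrument destroyed the measured cells, I need spare aliquots or matched mice. I will request fluorescence sorting of naïve, CD62L−CD44+, and CD62L+CD44+ fractions, followed by genomic PCR for the floxed and deleted alleles. I want both CD4 and CD8 cells, because even a cluster of ordinary frequency could have been replaced.

What if I get two bands? Then I will run qPCR on the floxed exon, normalize to an unaffected locus and Cre-negative floxed cells, and calculate r = 2^(−ΔΔCt). The share of cells keeping a copy is at least r and at most min(2r, 1).

An undeleted cluster would tell me that mutants fail to persist or compete, reversing the proposed interpretation. A fully deleted one would rule out escape. For now, I will label it by its markers alone.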